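Withholding a reagent tests its importance only if the sample has none of its own. A trimmed helicase, an enzyme that separates DNA strands, may work when no ATP fuel is provided. It probably carries nucleotide from the cells that made it, which can be checked by dialyzing further and retesting with and without ATP.

In brain slices, a drug that sends neurotensin receptors into cells can look weak because many have gone in already, probably driven by peptide freed during slicing. Each case points to an unnoticed supply acting on the control.

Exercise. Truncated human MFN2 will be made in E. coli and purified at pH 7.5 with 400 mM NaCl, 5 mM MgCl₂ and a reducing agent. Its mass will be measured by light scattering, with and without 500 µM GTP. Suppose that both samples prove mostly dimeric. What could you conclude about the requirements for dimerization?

Solution. The protein was exposed to the test substance inside its host. Like the helicase, it may have kept some, and like the receptors, it may have responded already. Calling dimerization nucleotide-independent would therefore be unjustified. In fact, MFN2 purified this way does carry bacterial nucleotide, and its dimers persist after hydrolysis. You would have compared two loaded samples.

A valid test starts from empty monomer. Perform lysis and Ni-NTA chromatography in 1 M NaCl and overnight dialysis in 800 mM, all without magnesium. Save 5 mM MgCl₂ and 150 mM KCl for gel filtration. Verify a mass near 50 kDa and, because monomers can still hold GDP, check a denatured aliquot by HPLC. Then repeat the comparison, expecting dimers after two hours with GTP.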